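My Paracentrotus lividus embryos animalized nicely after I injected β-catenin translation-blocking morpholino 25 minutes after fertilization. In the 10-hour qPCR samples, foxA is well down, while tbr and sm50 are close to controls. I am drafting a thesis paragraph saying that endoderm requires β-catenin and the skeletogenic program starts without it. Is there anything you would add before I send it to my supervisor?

That paragraph would call two dependent genes independent. Fertilization triggers a burst of β-catenin translation, and roughly 20 minutes of it gives near-control skeletogenic transcript levels in P. lividus. Your morpholino cannot remove that protein. Animalization and reduced foxA occur with either an early or a late block, so neither shows that you removed the first input.

Repeat the experiment by injecting eggs before fertilization, keeping 25-minute and uninjected siblings for comparison. Measure the same genes at 10 hours. Loss of tbr and sm50 confined to the egg-injected group demonstrates their dependence.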